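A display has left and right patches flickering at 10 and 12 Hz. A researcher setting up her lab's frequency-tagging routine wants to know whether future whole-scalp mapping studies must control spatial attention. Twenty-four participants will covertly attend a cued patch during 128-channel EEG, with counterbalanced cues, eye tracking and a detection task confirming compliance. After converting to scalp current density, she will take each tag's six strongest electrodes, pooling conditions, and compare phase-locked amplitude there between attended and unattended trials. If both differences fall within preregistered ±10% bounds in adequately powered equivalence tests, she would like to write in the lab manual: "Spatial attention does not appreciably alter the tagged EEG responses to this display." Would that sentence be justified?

Let's see what could hide an attention effect here. Participants might ignore the cue or move their eyes, but the detection task and eye tracking cover that. Choosing electrodes from pooled conditions favors neither condition, and adequately powered equivalence tests can establish that a difference is small. Both tags sit in the alpha band, which attention also modulates, though phase-locked averaging should suppress most of that ongoing activity. So I'd believe a pass for the quantity she measures.

Now, how much of the tagged response does that quantity contain? She converts to scalp current density to sharpen the topography, but that is a second spatial derivative, so it also strongly attenuates anything spread smoothly over the head. A broad contribution from deep or distributed sources could change with attention and barely register.

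Then she takes the six strongest electrodes. That buys a good signal-to-noise ratio, but it also chooses which generators she listens to. After that spatial filter, I'd expect the winners to sit over focal, superficial sources, probably in early visual cortex. Flicker drives lateral occipital and parietal areas too, and attention can modulate later visual stages proportionally more than early ones. The place with the biggest response needn't be the place with the biggest attention effect.

Could that change her decision? Imagine the peak changing by 3% while a weaker lateral response changes by 30%. Both tests could pass, yet the map would change shape with attention. We don't know that this happens with her display, but nothing in the analysis excludes it, since 122 of the 128 channels go untested for each tag. And the manual is meant to guide whole-scalp studies, which would interpret exactly those channels.

So the sentence wouldn't be justified. If the tests pass, I'd have her write: "At each tag's six strongest electrodes, attended and unattended phase-locked current-density amplitudes were equivalent within ±10%. Equivalence across the scalp has not been established, so mapping studies should continue to control spatial attention."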